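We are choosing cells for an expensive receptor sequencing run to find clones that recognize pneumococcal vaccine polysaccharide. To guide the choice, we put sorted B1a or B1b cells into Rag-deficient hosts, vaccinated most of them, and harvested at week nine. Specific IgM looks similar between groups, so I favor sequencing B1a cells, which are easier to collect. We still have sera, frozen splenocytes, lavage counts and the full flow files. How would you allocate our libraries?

Nine weeks in an empty host is long enough for a B1a graft to become a mixture. Cells may lose CD5, or a few contaminating B1b cells may outgrow the rest. As a matter of arithmetic, a 3% contaminant with a tenfold expansion advantage reaches about 24%. B1b grafts tend to change less, so your matching titers could reflect CD5-negative cells in both groups, and you might sequence the wrong population. Support for this is thin and inconsistent across labs, so test it in your files before ordering libraries.

First, select CD19-positive, IgM-high, IgD-low, CD43-positive, CD23-negative events. Separate them by CD5, guided by your staining control and cells from an intact wild-type mouse.

Second, calculate both subsets for every host as live lavage cells × subset fraction of live cells, and display them by group. The decision rests on these counts, and a total B cell denominator cannot replace them.

Third, match each host to its specific IgM, using total IgM to verify a working graft. Graph specific IgM against B1a, B1b and total B1 numbers. Obtain Spearman coefficients, and make sure any pooled trend also appears inside the groups.

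Fourth, if you have sufficient animals and the subset counts are not tightly correlated, compare b and c in log(specific IgM) = a + b × log(B1a + 1) + c × log(B1b + 1). If not, rely on the graphs.

Fifth, assay the splenocytes for antibody-secreting cells and examine composition in unvaccinated hosts, because activation can relocate cells and lower CD5.

Then allocate. Stable grafts with similar titers make B1a a reasonable choice. Mixed grafts with titers following B1b counts favor CD5-negative cells from vaccinated recipients, although their origin stays unknown without marked donors. If total B1 number predicts equally well, you may be seeing engraftment alone, so sequence both.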